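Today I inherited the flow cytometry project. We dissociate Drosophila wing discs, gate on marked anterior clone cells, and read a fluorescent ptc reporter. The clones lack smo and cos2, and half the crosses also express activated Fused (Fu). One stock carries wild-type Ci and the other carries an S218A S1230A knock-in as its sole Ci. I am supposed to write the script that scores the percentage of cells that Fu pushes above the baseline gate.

A gate that only catches brighter cells would miss the outcome I should expect. Without Cos2, Fu still strongly activates intact Ci, but it tends to inhibit Ci that has lost a site cluster. This mutant has lost S218 and S1230, and retaining S286/T294 and S1382 is no reason to predict a rise. Its output could drop by roughly half, and my script would report only zero responders.

I will use intensity instead. For each preparation, activity is clone signal divided by the signal of wild-type border cells run that day. I will subtract activity without Fu from activity with Fu and test two-sided across preparations. Dose-matched wild type must rise, or I cannot trust the kinase.

I also need the same pair of crosses with Cos2 present, plus intact discs stained for full-length Ci and Engrailed. Before writing "unresponsive", I will compare the mutant's border with and without Fu kinase activity. The inhibition has limited support and no established mechanism, so these controls must show whether it holds here.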